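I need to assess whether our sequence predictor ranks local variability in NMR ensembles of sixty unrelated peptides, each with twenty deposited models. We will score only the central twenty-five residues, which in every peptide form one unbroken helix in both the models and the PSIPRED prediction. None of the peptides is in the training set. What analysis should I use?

Correlating along a chain makes me ask whether there are distinct populations of positions, since distinguishing populations can pass for finer knowledge. In whole proteins, spotting the more variable loops earns a correlation by itself, and I'd have to beat the ranking coil > strand > helix.

But that needs more than one structural state among the scored residues, and mine are all helical. The rule would give each the same value and couldn't rank them, so agreement can't come from telling loops from helices.

The ordinary analysis will do. I'll calculate RMSD in sliding ten-residue windows, obtain one Spearman correlation per peptide, and report the median with a signed-rank test against zero.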